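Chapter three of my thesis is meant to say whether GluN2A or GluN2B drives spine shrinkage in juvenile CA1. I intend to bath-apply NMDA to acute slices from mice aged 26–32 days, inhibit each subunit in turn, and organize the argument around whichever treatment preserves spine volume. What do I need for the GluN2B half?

I need conantokin-G, the competitive GluN2B antagonist. The customary Ro 25-6981 would send my chapter the wrong way, since it can halve receptor current while these spines still shrink. Their shrinkage requires agonist binding to GluN2B and signaling by its tail, without needing ion flow.

I'll keep 2 µM conantokin-G present from 40 minutes before recording through the last image, alongside vehicle controls, and expect most shrinkage to disappear. Because its selectivity is only partly characterized, I'll anchor the chapter's claim with sparse conditional GluN2B deletion in CA1.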